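Neutralisation assays are meant to show which HIV strains an antibody acts on. The customary threshold is 50% inhibition, so an antibody that levels off lower is scored as inactive against strains that it really does inhibit.

Reciprocal pull-downs are meant to confirm members of a membrane complex. Real partners often come down in only one direction, possibly because a tag is buried, and get struck off. Both standards mistake an imperfect positive for a negative.

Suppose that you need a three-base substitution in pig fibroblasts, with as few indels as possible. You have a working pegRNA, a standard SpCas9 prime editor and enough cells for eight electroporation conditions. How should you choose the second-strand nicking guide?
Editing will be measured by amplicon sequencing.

Any search needs an entry requirement, and one based on ideal cases shuts out modest but useful ones. Demanding NGG, like demanding half-inhibition or two-way recovery, may eliminate every edit-specific guide, leaving those that also nick unedited DNA and cause more indels. The weak NAG PAM can support a useful nick, on limited evidence, but needs checking in pig cells.

1. Scan the edited sequence, opposite the pegRNA protospacer, for NGG and NAG.
2. Order edit-specific guides first, favouring new PAMs or edits within about ten bases of the PAM.
3. Fill spare places with NGG guides 40–100 bases away.
4. Sequence replicates with untreated and pegRNA-only controls.
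5. Among acceptably clean guides that improve editing, choose the best edit-to-indel ratio. If none qualifies, omit the nick.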